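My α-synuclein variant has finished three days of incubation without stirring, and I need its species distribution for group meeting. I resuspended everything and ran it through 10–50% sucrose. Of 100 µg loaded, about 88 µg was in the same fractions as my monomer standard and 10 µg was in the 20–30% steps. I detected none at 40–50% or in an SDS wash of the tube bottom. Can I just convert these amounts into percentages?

Yes, you can. Divide each amount by the 98 µg you recovered, which gives roughly 90% monomer and 10% light oligomers, with fibrils below detection.

Had there been a band in the heaviest sucrose, I would have asked you to spin out the fibrils in buffer and rerun the supernatant, because dense oligomers can hide in that band. But you loaded the complete reaction, got nearly all of it back, and found nothing in the lower steps or the wash. An extra spin would have nothing to resolve, so present the numbers you have.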